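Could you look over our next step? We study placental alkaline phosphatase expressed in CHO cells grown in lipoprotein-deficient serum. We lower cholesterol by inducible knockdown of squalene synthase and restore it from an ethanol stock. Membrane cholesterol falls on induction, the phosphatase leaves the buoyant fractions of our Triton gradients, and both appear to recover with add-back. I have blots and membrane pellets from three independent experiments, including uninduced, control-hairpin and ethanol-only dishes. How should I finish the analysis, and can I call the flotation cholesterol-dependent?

Yes, provided the quantification agrees with what you see. Rescue becomes hard to interpret when cells are depleted with methyl-β-cyclodextrin. That reagent can extract phosphatidylcholine and sphingolipids while bulk cholesterol barely moves, and added cholesterol may compensate for them. Reports of this are mixed, so check those lipids if you ever use it. You reduced synthesis genetically and delivered cholesterol in ethanol, so your cells never met cyclodextrin. The usual analysis is appropriate.

1. Express membrane cholesterol per milligram of protein for every condition. Compare the knockdown with the uninduced and control-hairpin cells, and confirm that add-back brings it close to baseline.
2. Blot total phosphatase and flotillin in the membrane pellets. This tells you whether a weaker buoyant band reflects redistribution or simply less protein.
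3. Quantify every gradient fraction using exposures in the linear range. For each protein, divide the buoyant signal by the signal across all fractions, keeping the same fraction boundaries throughout.
4. Compare add-back with the induced dishes given ethanol alone for the same time. Recovery should require cholesterol rather than solvent or extra incubation.
5. Plot cholesterol and buoyant share for each independent experiment, and report the differences between conditions with their uncertainty. Count each experiment as one replicate, however many times you blotted it.

If knockdown lowers both cholesterol and buoyant share, total phosphatase is steady, and add-back restores both measures, write that the enzyme's association with detergent-resistant membranes depends on cholesterol in these cells. The material you already have is enough to support that statement.

Keep the claim to flotation, since that is what you measured. Whether the shift alters the enzyme's function is a separate question.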